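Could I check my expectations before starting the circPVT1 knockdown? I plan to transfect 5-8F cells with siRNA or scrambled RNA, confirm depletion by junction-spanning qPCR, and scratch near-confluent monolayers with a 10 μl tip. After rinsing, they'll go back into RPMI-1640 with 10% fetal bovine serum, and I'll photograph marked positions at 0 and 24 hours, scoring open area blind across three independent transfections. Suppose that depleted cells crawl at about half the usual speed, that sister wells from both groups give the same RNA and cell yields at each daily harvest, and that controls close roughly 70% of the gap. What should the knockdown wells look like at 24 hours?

A scratch closes mainly because cells at its edges crawl into the gap. While the two fronts remain apart, the area they cover is roughly proportional to their speed multiplied by the time elapsed. Your controls close only 70%, so they haven't run out of space by 24 hours, and a difference in speed should show up fairly directly in the area.

The other thing that can fill a scratch is division. In 10% serum, 5-8F cells could go through roughly one doubling during the assay, so I'd wonder whether knockdown wells might lag simply because they contain fewer cells. For that to happen, depletion would have to slow growth or kill cells. But your sister wells give the same cell and RNA yields at every daily harvest, which covers the period of the scratch. Both groups are adding cells at the same rate, so growth can't account for a difference between them, and you can keep the medium as planned.

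That leaves the arithmetic. Half the speed gives about half the distance, so I'd expect the knockdown wells to close roughly 35% of the original gap, leaving about 65% open, compared with 30% open in the controls. If a scratch starts at 500 μm wide, for example, each control edge would advance about 175 μm and leave a 150 μm gap. Each knockdown edge would advance about 90 μm and leave a gap of around 325 μm. These are rough figures, and the shared contribution from division could nudge knockdown closure a little above 35%.

In the photographs, you should see equally dense monolayers on either side, with an obvious cell-free lane in the knockdown wells about twice as wide as in the scrambled controls. Seeing that across your three transfections, with depletion confirmed, would support reduced migration.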